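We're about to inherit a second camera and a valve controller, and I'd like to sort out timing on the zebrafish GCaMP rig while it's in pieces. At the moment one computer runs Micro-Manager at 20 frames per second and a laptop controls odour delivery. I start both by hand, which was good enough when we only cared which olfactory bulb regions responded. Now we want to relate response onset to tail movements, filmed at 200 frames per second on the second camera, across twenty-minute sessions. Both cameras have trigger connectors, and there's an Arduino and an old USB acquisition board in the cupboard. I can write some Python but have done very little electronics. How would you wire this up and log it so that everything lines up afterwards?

Let the Arduino time everything, and record what actually happened on the acquisition board, so all events share one clock.

1. Check connector pinouts and voltages, and join signal grounds. Opto-isolated camera outputs often need a pull-up resistor. Drive the valve controller's TTL input, never a solenoid directly.
2. Use a hardware timer to trigger the tail camera every 5 ms and the GCaMP camera on every tenth tick. Schedule valves on that counter, with Python sending the protocol beforehand.
3. Set both cameras to one frame per external trigger, starting with exposures of 1 to 2 ms and 30 ms respectively to allow for readout.
4. Record both exposure outputs and the valve command at 5 kHz or more per channel. If the old board can't sustain that, log edges on the Arduino or use a cheap logic analyser.
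5. Start the logger, arm the cameras, then start the Arduino.
6. Run a full dummy session, checking for 24,000 and 240,000 saved frames. Keep camera frame counters to locate drops, and flash an LED visible to both cameras at each end to verify alignment.

If a camera won't trigger reliably, let it run freely and align using its recorded exposure pulses. Finally, run fluorescein through the odour line to measure arrival at the nostril, because tubing delay will probably be your largest timing error.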